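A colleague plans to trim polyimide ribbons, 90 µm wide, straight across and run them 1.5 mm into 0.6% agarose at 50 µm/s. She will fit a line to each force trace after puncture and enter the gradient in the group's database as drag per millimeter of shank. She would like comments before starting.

A quick fit would credit the whole rise to a lengthening shaft and overstate how much shaft is buried. Square-cut ends open conical cracks, penetrate well short of travel and reach about ten times the force on sharp, thin tips. Compression of gel ahead is the likely, though unproven, reason.

She should switch to a 15–45° point at 25.4 µm thickness, which cuts straight at almost steady force. Outcomes are not uniform between labs, so she should then record several in-and-out cycles in fresh gel and repeat them under a camera with DiI at 2 mg/mL in ethanol. The footage counts only if both sets of forces agree.

Cones call for a sharper or thinner tip, while straight cracks mean the tip can stay. Neither shape identifies the source of the load. A sizeable withdrawal pull, or a rise without cones, calls for lubrication and fresh footage. An easy withdrawal leaves entry friction possible.

My recommendation is to recut the ribbons and complete these checks before entering any drag value.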